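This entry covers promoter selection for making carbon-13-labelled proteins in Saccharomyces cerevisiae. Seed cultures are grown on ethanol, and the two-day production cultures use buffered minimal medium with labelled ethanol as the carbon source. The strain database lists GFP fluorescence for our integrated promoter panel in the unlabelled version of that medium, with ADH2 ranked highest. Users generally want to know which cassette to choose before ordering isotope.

Use the ADH2 cassette, as the database suggests.

1. Confirm that your run follows the standard recipe. Ethanol rankings become unreliable in unfed minimal-medium glucose batches, where ADH2 can stay weak after the sugar is spent and SSA1 is the better starting point for a two-day harvest. Our labelling cultures grow on ethanol throughout, so they undergo no such transition and the ranking applies.

2. Clone your gene behind ADH2 and behind the next-ranked promoter. Keep the panel's locus and terminator, because changing either can alter expression.

3. Run a small pilot with unlabelled ethanol. This reproduces the production conditions without spending isotope, and no additional reporter screen is needed.

4. Measure both growth and protein yield at the planned harvest. GFP cannot predict how your protein will fold, and a vigorous culture may be producing very little.

5. Continue with ADH2 unless the pilot favours the alternative. Calculate the isotope order from the pilot's yield and ethanol use, allowing for purification losses so that one run supplies enough material.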